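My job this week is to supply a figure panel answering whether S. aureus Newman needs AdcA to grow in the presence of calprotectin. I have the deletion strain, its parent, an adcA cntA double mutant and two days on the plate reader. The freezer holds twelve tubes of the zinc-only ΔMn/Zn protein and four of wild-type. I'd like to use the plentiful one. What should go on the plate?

The legend will say "calprotectin", so those four tubes are the ones I need. I was picturing ΔMn/Zn as a gentler version of the same stress, but it gives the Newman adcA mutant a growth defect that is undetectable with wild-type protein, even though wild-type has two zinc-binding sites to its one. I would be crediting the native protein with something it doesn't do in that assay.

That mismatch is known at 480 µg/ml in a tryptic soy broth and buffer mix, and I can't assume the pattern at other doses. I'll run parent and mutant across a wild-type titration, with protein-free wells for each. At every dose I'll express optical density as a fraction of the strain's untreated value, then divide mutant by parent.

The double mutant goes on too. A single mutant that keeps pace could tempt me to call AdcA useless, when its contribution appears once Cnt is gone.

Any ΔMn/Zn wells will get a separate panel, labeled as a different metal environment. I'm reserving the wild-type tubes today.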